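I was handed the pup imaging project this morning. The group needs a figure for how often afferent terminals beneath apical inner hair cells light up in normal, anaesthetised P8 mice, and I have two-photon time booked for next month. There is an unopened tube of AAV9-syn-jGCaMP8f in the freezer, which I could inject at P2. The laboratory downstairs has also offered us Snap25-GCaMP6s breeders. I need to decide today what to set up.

I will accept the breeders, because having enough indicator in each terminal matters more here than having the newest one. With the injection I could detect around ten times fewer events, probably because small transients in faint terminals sink into photon noise. No later normalisation would bring them back. That explanation is not firmly established, so if I ever want viral rates, I will first compare them with transgenic ones and plot rate against brightness. For now, I should expect one or two pooled transients per hair cell each minute.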